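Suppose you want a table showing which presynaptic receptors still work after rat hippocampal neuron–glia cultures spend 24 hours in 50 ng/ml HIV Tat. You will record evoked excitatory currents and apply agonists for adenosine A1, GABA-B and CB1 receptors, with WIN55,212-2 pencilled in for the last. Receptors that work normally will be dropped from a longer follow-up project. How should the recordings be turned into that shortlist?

Surveys usually assign one agonist to each receptor, but that can clear CB1 wrongly.

Each recording gives inhibition = 1 − (current with drug / baseline current). Fitting this against concentration gives an EC50, and hence a shift, R = treated EC50 / control EC50. If R described the receptor alone, any agonist would do.

It does not. At these synapses, at least one form of Tat gives R near 1 for WIN55,212-2, with an unchanged maximum, but near 4 for 2-AG. THC loses most of its effect. The CB1 entry therefore needs all three ligands.

Because concentrated 2-AG still inhibits strongly, one saturating dose could conceal the shift. Run curves extending below 0.4 µM and above 1.6 µM, stimulating at 0.5 Hz. Test 0.1–1 µM THC at 0.1 Hz. A1 responses survive Tat even with a partial agonist, so they cannot vouch for CB1.

Other labs' findings are mixed, so measure each ligand in your own treated and control sister cultures. Keep CB1 on the shortlist unless 2-AG and THC also behave normally.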